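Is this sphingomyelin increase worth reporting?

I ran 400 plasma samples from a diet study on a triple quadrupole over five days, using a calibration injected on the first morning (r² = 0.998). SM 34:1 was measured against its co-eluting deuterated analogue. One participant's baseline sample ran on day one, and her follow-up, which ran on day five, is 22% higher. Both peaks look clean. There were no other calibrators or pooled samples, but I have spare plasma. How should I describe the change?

Remeasure both samples in interleaved replicates beside a fresh calibration curve before claiming a change. Sphingomyelin's area ratio can wander over five days even against its own deuterated analogue. A slope increase of about 22% would explain your whole result, and the first morning's r² cannot exclude it.

Precision matters too. The relative difference between two single measurements has a standard deviation near √2 times the coefficient of variation (CV). If your CV were 20%, that would be 28%, which exceeds your difference.

Fit the new standards as R = a + bC, with R the area ratio, C the concentration and weights of 1/C. Check for r² above 0.99 and a minimum of six standards within 25% of target. Use (R − a)/b for albumin calibrators, or R/b for spiked plasma with negligible blanks.

Your other early-versus-late comparisons share this weakness. Next time, randomise the order, put a curve and about six pooled controls on every plate, and quantify against the nearest passing curve. Confirm that the controls stay level throughout.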